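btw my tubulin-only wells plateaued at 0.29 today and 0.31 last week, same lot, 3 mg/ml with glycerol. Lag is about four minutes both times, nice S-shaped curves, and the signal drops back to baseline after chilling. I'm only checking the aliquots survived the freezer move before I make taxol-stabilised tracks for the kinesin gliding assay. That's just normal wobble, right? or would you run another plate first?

Yes, that's normal wobble, and I wouldn't run another plate. A difference of 0.02 is about 7%, which pipetting or a slight change in well volume easily covers. The unchanged lag and S-shaped curves show that the tubulin still assembles well, and the return to baseline in the cold shows that the signal comes from microtubules rather than aggregates.

Go ahead and make your tracks. Once they're in taxol, keep them at room temperature and include 10 to 20 µM taxol in every dilution and flow-cell buffer, since they can fall apart when chilled or diluted without it.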